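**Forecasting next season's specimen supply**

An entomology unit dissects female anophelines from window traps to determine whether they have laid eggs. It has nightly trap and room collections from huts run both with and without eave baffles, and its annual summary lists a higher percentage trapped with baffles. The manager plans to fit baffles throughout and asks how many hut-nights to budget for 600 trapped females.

Scaling yield by the improvement in percentage trapped is customary, but assumes unchanged totals. With mean nightly trap and room counts T and R, the share is s = T/(T+R), so T = s(T+R). Halving R, perhaps through restricted entry, can add nearly 20 points to s while T stands still.

Therefore, budget 600/T hut-nights. Compare both counts between configurations, with intervals, adjusting for hut, sleeper and date. If only R falls, neither savings nor diversion has been shown. Experience elsewhere is mixed, so verify this against your own collections.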